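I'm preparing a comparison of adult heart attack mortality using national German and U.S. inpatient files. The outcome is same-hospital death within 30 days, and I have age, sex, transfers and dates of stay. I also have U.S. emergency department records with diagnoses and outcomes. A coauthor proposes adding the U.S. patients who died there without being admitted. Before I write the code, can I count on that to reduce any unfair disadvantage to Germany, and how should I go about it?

Yes. For heart attacks in these two countries, adding those deaths reduces the disadvantage and lowers the German-to-U.S. mortality ratio. Without it, you would miss about one in eight U.S. hospital heart attack deaths while counting the corresponding early deaths in Germany. Billing rules are a likely reason, though admission workflow could also explain it. The correction applies in either case.

1. Apply one case definition to both inpatient files, retaining transferred inpatients. Call the cases N and their same-hospital deaths within 30 days D. Calculate D/N for each country.
2. From the U.S. emergency records, count patients who died without admission and had acute myocardial infarction as their first-listed diagnosis. Call this E. Leave out emergency patients who were released alive or transferred onward.
3. Calculate the U.S. rate as (D + E)/(N + E). This is the essential step. Each added patient is both a case and a death, so E belongs above and below the line. The German rate stays at D/N.
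4. Cross-check with the inpatient files alone. In each country, subtract stays that begin and end on the same date from N, subtract their deaths from D, and divide again. Expect a similar fall in the ratio. Keep this version secondary, because it throws away over a quarter of heart attack deaths where recording is complete.
5. Standardize every version to the same population by sex and 5-year age group, then divide the German rate by the U.S. rate.

The addition may overshoot, since some of those emergency deaths could be out-of-hospital arrests that Germany would not count as heart attacks. Even so, most of the gap will remain. That does not establish worse German care, because U.S. stays are much shorter and severity may differ.

Go ahead with your coauthor's proposal, and present the usual and corrected ratios in the same table.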